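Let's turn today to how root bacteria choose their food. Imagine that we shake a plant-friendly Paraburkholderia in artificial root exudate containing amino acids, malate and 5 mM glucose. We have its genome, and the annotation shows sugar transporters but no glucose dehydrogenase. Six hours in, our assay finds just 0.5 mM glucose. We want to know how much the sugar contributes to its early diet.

If you announce that it has eaten nine tenths of the sugar, you may be naming as its favorite food something it has barely consumed. Bacteria like these can oxidize glucose to gluconate, leave it outside, and come back for it once glucose is low. All six carbons are still there, unseen by our assay. And the genome? Failing to annotate an enzyme does not show that the reaction is absent.

So we measure glucose and gluconate together, in fresh medium and in supernatants across the growth curve, especially near glucose depletion. We check for 2-ketogluconate too. Add them up, take the fall in that sum, and multiply by six to get carbon consumed.

Suppose we found 4 mM gluconate and no 2-ketogluconate. Our pool has gone from 5 to 4.5 mM. That is 3 mmol of carbon per liter, just one tenth of the sugar supplied. We would then check whether malate and amino acids explain the growth.

We know too little to predict this fraction for a new organism, so measure it.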